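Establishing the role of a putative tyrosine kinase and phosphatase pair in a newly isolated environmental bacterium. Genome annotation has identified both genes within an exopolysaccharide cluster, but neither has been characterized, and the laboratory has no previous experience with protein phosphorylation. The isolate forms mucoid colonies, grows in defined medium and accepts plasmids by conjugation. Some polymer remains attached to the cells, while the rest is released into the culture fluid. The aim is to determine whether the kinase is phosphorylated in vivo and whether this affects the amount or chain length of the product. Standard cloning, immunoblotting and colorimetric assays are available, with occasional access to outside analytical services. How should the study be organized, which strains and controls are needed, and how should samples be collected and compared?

Build the mutants first, establish phosphorylation by immunoblot, and then compare polymer amount and size in the same cultures. Use unmarked chromosomal changes, made with a conjugative sacB vector, to avoid polar effects.

Alongside wild type, you need:

- Kinase and phosphatase deletions, each complemented, to establish their roles.
- A Walker A Lys-to-Met kinase, to separate activity from the protein's structural role. Also combine it with the phosphatase deletion, which should then have no further effect if it acts by reversing this kinase.
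- A tail Tyr-to-Phe kinase, to locate phosphorylation. Phe may mimic phosphorylation by breaking contacts between subunits, so infer the effect on polymer from the inactive kinase and phosphatase deletion.
- An initiating glycosyltransferase deletion, to define polymer background.

Give the kinase variants the same epitope tag, checking that tagged wild type stays mucoid. Lyse cells promptly in hot SDS buffer with 1 mM orthovanadate, block with BSA rather than milk, and probe for phosphotyrosine and the tag. Expect a band that strengthens without the phosphatase and disappears in the double mutant. Wild type may show none while the phosphatase is active. If it is faint, immunoprecipitate first.

Sample three independent cultures in defined medium during late exponential and stationary phase. Centrifuge, keep the supernatant, and extract attached polymer with EDTA. Precipitate both fractions with three volumes of ethanol, dialyze away medium sugar, and assay with phenol-sulfuric acid, normalizing to cell protein. Measuring both distinguishes altered release from altered production.

Compare chain lengths on Alcian blue stained gels if the polymer is acidic, then send key samples for SEC-MALS and phosphosite mapping.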